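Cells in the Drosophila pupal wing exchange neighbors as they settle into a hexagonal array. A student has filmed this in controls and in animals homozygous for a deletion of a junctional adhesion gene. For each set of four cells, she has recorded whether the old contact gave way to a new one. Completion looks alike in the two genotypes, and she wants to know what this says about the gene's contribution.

Suppose, as an unproven model, that exchange depends on D = new-contact adhesion − old-contact adhesion. Deleting a protein that contributes equally to both leaves D unchanged. Deleting it only from the approaching cells lowers D, so exchange may fail. Surrounding contacts can also tip the balance.

She therefore needs small, marked clones of that deletion. She should classify quartets by whether one or both separating, approaching, or surrounding cells are mutant, then calculate defective quartets ÷ scored quartets per class once wild-type exchange ends. An excess over both neighboring wild-type quartets and homozygotes suggests that relative adhesion matters.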